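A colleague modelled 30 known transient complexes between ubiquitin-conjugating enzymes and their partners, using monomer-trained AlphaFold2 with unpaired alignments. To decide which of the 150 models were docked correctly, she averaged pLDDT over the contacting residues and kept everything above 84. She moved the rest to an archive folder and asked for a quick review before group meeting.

The archive may contain useful poses. Interface pLDDT spots highly accurate models, but once moderately accurate ones count, it barely improves on pTM. Interface energy discriminates better, probably because misdocked chains often hardly touch. She should put all 150 through Rosetta FastRelax, holding backbone and side chains with unramped coordinate constraints, and calculate REF15 cross-interface energy in InterfaceAnalyzer. Models at or below about −16 Rosetta units are probably correct, even with unremarkable confidence. Not every lab finds this advantage, so she should test it and the threshold on related solved complexes.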